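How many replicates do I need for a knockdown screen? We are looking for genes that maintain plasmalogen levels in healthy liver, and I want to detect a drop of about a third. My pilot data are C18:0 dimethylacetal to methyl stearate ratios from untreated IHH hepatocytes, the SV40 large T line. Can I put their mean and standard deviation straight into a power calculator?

Those dimethylacetals come from plasmalogens, whose synthesis requires PEX7 to import alkyl-DHAP synthase into peroxisomes. IHH lacks PEX7, so your pilot probably describes an already disabled pathway, which extra replicates cannot fix. Repeat it in control skin fibroblasts, calculate power from those values, and screen those cells. If you need liver cells, first assay HepG2 beside fibroblasts, since its plasmalogens can be very low. The IHH finding rests on a single stock. Check yours for diffuse thiolase, which marks failed PTS2 import, because catalase and β-oxidation will look normal regardless.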